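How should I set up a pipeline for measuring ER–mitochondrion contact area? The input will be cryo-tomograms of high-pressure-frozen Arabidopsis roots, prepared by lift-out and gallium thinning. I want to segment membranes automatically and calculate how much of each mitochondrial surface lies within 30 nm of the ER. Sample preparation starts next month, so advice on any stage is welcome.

Start at the mill: try capping the section tops, polishing at 1 nA and then coating the faces, unless your facility's coating already delivers continuous platinum and smooth lamellae.

Contact area depends on tracing membranes without false breaks. Curtains, the streaks left along the milling direction, make contrast uneven and can disrupt that tracing. The obvious precaution, a soft polish with nothing on top, doesn't control them well enough in root lift-outs. The three-part sequence gives a gap-free protective layer and minimal curtains, although the cap can't be singled out as the reason because the current changes too.

For sections near 5 µm on silver-coated support film:

1. Deposit organometallic platinum on the tops for 20 seconds, with the injector at right angles to the grid.
2. With the ion beam at right angles to the grid, polish each leading face using a cleaning cross-section (30 kV, 1 nA, 4 µm z-depth).
3. Coat the faces for 60 seconds at the 10° milling angle, then thin.

Not every lab sees the same benefit, so spend one grid checking. Take about six sections from one block, and give half their 1 nA polish before the grid is capped and half after. Match the coating and thinning, and judge gaps and curtains blind in the cryo-TEM. Adopt capping first if it is smoother, or either order if both are smooth. If both are equally curtained, look into the face coat, contamination and the sample.

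Once you have smooth lamellae, collect and reconstruct the tilt series, segment both organelles, and compare the traces with the images by eye. Mesh the well-resolved outer mitochondrial membrane, sum the area within 30 nm of the ER, and report it as a fraction of the mitochondrial area you could trace.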